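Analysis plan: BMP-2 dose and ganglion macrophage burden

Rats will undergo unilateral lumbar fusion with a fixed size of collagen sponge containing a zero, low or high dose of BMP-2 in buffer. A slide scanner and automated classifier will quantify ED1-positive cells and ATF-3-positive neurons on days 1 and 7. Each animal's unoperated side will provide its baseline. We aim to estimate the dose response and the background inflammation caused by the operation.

The zero-dose response will not be taken as the surgical background. It includes the buffer-soaked sponge, which can recruit macrophages to ganglia and nerves that probably lie beyond its contact. Subtracting the opposite side leaves that contribution in place. We will therefore randomize an additional arm to matched surgery with nothing implanted.

For each rat, we will calculate operated minus contralateral macrophage density. Separately for each tissue and day, we will fit:

Difference = a + b × sponge + c × low dose + d × high dose

Each predictor is coded 0 or 1, and sponge equals 1 in all implanted animals. Thus a estimates surgery, b the implant, and c and d the added drug effects. We will report each with its confidence interval, treating day 7 as primary for macrophages.

ATF-3 will be modeled separately and will not be used to assign macrophages to surgery, since equal induction can accompany unequal accumulation. A positive b for macrophages, with b near zero for ATF-3, will indicate recruitment that operative injury does not explain. This coefficient covers collagen and buffer together.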